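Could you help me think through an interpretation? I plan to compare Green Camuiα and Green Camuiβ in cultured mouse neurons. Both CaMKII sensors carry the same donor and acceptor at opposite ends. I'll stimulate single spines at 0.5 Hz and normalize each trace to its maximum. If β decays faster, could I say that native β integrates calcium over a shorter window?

Your claim would rest on one labelling scheme being equally harmless to two relatives. Attachments can get in the way of a protein's working contacts without changing its abundance or location. The human TRPM2 channel, for instance, reaches the cell surface with a triple HA tag but responds poorly, probably because the tag disturbs a domain needed for opening.

For you, the vulnerable contacts hold the holoenzyme together. Adjacent subunits phosphorylate each other to stay active, so separating them should shorten the response and mimic a shorter integration window. Normalizing can't repair that.

The double tagging that α tolerates appears to disrupt β assembly, at least in cell-line lysate. Endogenous subunits might partly rescue it in neurons, but establish each sensor's oligomeric state first. Express each, and a singly tagged counterpart, separately in HEK293 cells for two days. Run cleared lysates on Superose 6, following GFP, and exclude cleavage on a denaturing gel. If β shows extra late peaks, try new linkers or added untagged subunits, then size and image again. Until then, report a sensor difference, with assembly as a possible cause.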